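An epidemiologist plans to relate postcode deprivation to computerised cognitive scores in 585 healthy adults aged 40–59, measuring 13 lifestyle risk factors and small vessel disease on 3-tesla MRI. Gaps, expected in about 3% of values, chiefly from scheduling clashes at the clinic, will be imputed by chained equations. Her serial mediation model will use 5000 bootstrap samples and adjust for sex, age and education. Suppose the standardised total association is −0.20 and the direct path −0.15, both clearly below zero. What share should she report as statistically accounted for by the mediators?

I start with what the scores respond to: speed and accuracy at a computer, which reflect cognition but also schooling and familiarity with devices. Deprivation could influence those without any vascular injury. Adjusting for education removes some of this, and the remainder would mostly sit in the direct path, unless it also tracks lifestyle. That limits causal interpretation but leaves a statistical decomposition valid.

Could imputation create or hide the attenuation? It could if people with gaps had much higher risk than their recorded data predicted. But only about 3% of values are missing, mainly through scheduling clashes, and chained equations can draw on the other measurements. Even if those values were wrong by half a standard deviation, a typical variable's mean would shift by only about 0.015 standard deviations. Materially changing an indirect association of 0.05 would take large errors tied to both deprivation and cognition, which I find implausible here.

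If the mediators accounted for nothing, I would expect the direct path to stay near −0.20. Instead it shrinks to −0.15, and in a linear model with the same participants and covariates, the difference is the combined indirect association. The total is clearly away from zero and the signs agree, so a proportion is meaningful.

She should report about 25%, from −0.05 divided by −0.20, as statistically accounted for by lifestyle factors and small vessel disease together. That covers all indirect routes, of which the serial route is only one. She should give bootstrap intervals for both the indirect association and the share, expecting the latter to be fairly wide.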